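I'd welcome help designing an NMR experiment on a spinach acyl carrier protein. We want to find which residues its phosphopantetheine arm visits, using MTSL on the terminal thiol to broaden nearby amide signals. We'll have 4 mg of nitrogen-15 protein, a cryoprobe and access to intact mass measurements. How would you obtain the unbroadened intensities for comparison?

Start from the fact that your reporter sits on a moving part, beside a surface that it can touch. In that position, modest changes in shape or charge can make or break contacts, and the outcome depends on the particular protein. Ubiquitin assays show how selective such effects are: a His6 tag on ubiquitin can make one good substrate look poor while another is modified normally, for reasons that remain unproven.

Your comparison therefore needs the least possible change of reporter. The ready-made diamagnetic analogue, ATSL, introduces an acetyl group. On a type I carrier protein it can slow the arm and divide key signals between two persistent states, probably surface-bound ones. Intact mass won't reveal this. I can only suspect the same of spinach, but a divided reference peak would make the broadening look weaker, and you could overlook a visited patch.

I would quench the radical in place with ascorbate. First record a holo HSQC. Label reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, remove free label by size exclusion, and acquire everything paramagnetic. Then incubate that sample with five equivalents of ascorbate for two hours at 25 °C. Check the pH and remeasure when the recovered signals are steady. An overlay with holo should show small shifts and no doubling.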